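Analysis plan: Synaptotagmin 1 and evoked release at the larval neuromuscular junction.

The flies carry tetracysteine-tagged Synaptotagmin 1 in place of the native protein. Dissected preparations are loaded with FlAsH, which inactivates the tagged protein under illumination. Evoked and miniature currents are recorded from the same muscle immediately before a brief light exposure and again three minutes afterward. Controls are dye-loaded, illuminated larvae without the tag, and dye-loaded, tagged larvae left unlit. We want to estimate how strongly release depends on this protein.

Attributing a release defect to one protein needs extra validation when that protein has been depleted for days, as with chronic RNAi. Over that period, the mRNA and protein of functional partners can also fall, so those partners must be measured alongside the target. Here, each synapse supplies its own baseline and is measured again three minutes after inactivation. That is too soon for altered gene expression to appreciably change the supply of synaptic proteins. We will therefore use the standard paired analysis, without a partner expression panel.

1. We will set limits for holding current and baseline drift in advance, and apply them blind to group.

2. For each recording, we will calculate mean evoked amplitude, miniature amplitude and miniature frequency before and after exposure, using the same time windows for unlit controls. Calcium concentration and stimulation rate will remain constant.

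3. We will estimate quantal content in each window by dividing mean evoked amplitude by mean miniature amplitude.

4. The primary outcome will be quantal content after exposure divided by quantal content before it. Each larva will contribute one recording, and sample size will be based on the variability of this ratio in controls.

5. We will compare log ratios between the treated group and each control, and report the back-transformed effects with 95% confidence intervals. Untagged larvae account for nonspecific damage from dye and light. Unlit larvae account for rundown.

6. We will check that miniature amplitude remains stable, since a decline could indicate reduced muscle sensitivity.

If quantal content drops more in treated preparations than in both controls, with miniature amplitude maintained, we will conclude that acute inactivation of Synaptotagmin 1 impairs evoked release. Because inactivation may be incomplete, any remaining release will not be assumed to be independent of the protein.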